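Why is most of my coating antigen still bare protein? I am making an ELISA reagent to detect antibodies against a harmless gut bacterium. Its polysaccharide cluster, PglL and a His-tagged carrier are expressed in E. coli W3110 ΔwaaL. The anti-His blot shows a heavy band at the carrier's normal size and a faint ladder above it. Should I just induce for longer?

Look at the host first. W3110 makes no O-antigen, yet it retains O-antigen genes that can suppress foreign glycosylation even without waaL. On an unsaturated, background-corrected blot, divide the ladder signal by ladder plus bare carrier. If that fraction is low, try deleting wbbH through wbbL, keeping wecA and anything else your pathway needs. Compare both strains under identical conditions, including purified conjugate sugar per litre. Yield can rise roughly tenfold, but the evidence is narrow and some systems work well with these genes present, so let your comparison decide.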